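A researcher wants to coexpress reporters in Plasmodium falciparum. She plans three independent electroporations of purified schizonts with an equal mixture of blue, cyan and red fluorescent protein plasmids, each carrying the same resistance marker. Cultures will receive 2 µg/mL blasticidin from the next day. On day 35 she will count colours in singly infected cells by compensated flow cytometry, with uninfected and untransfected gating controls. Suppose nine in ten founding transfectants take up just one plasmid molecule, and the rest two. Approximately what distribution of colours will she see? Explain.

I'll begin with the founders. The 90% carrying one molecule split equally among three colours. Of the 10% carrying two, a third receive the same colour twice and two thirds receive different colours. That makes about 93% single-coloured and 7% double-coloured. Replication can raise the copy number, but it cannot add a missing colour.

Could five weeks of shared culture add one? Infected red cells release vesicles that can carry DNA. To alter the picture, though, transfer would have to establish a second expressed plasmid in at least several percent of lineages. I'd expect it to be much rarer, and a recipient that is already resistant gains little from it.

Then I consider what blasticidin does besides killing untransfected parasites. It can favour higher plasmid copy numbers, but extra copies of one colour serve as well as a mixture because the marker is identical. Nothing specifically maintains two colours, so uneven episome segregation should erode the doubles unless the plasmids have joined into a concatemer. The drug can also select parasites with reduced uptake, but this is an ordinary selection dose, and such survivors would only add colourless cells.

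Finally, I check whether handling could manufacture combinations. Schizont purification and electroporation reduce the number of founders, which makes proportions noisier, and separate merozoites carry their plasmids into separate progeny. Counting singly infected cells removes the main source of false doubles. Blue and cyan overlap spectrally, but proper compensation should leave too little spillover to change the overall pattern.

Among fluorescent parasites, I'd therefore expect roughly 31% each of blue only, cyan only and red only, about 2% for each of the three pairs, and essentially no triples. Doubles may fall below 7% in total by day 35, and some parasites will be dim or negative. This procedure will give her little coexpression.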